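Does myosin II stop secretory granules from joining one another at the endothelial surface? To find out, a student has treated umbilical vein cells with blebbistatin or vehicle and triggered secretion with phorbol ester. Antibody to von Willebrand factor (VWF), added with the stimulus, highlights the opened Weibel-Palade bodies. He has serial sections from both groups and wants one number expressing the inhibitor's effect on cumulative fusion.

Begin with what each reagent does to an opened granule. Inhibiting contraction can slow cargo expulsion, while antibody tethers the emerging cargo. Time spent open is insufficient to cause cumulative fusion, since actin disruption alone leaves granules open for minutes with no increase. Combined with antibody, however, it produces a severalfold rise, probably because retained VWF stalls clathrin-mediated membrane retrieval.

Two obstacles to release therefore need not add independently. Let V and T be the vehicle and treated fractions without antibody, and V′ and T′ those with it. Then T′ − V′ = (T − V) + I, where I is the interaction. The student has only the left side, and finding V′ close to V would say nothing about I.

He should run all four conditions, fix, and label external VWF with antibody and 10 nm gold without permeabilisation. Each fraction is fused granules clearly touching another in serial sections, divided by all fused granules. His number is T − V. Contact is a proxy, and extending the cytochalasin pattern to blebbistatin is an assumption that I will test.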